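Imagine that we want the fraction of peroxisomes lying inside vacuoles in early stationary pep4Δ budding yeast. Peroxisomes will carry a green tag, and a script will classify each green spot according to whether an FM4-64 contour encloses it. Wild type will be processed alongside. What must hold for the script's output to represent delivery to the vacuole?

The script computes F = enclosed spots / all spots. This represents delivery only if the contours are vacuolar.

Dye starts in the plasma membrane, whose contour encloses every peroxisome. If a fraction q of spots belongs to cells traced at that surface, and the true delivered fraction f is similar across cells, then F = q + (1 − q)f. The excess is q(1 − f), so we need q near zero.

Transit reportedly lengthens in early stationary phase. We therefore follow a 5 min, 2 µM pulse and wash with a 3 h chase, replacing the log-phase 0.5 h.

Yet q need not match between strains. In a background where this is known, early stationary pep4Δ lags behind wild type, and many cells keep surface and punctate dye at 3 h. Hence we count clean and incomplete labelling in each strain at equal culture age.

If many cells are incomplete, 5 h is worth testing, and is retained only on improvement, with staggered pulses. Continued failure calls for a viability test and reporting the incomplete fraction.

We will compute F from dye contours if nearly all are clean, and otherwise from a validated independent vacuole marker.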